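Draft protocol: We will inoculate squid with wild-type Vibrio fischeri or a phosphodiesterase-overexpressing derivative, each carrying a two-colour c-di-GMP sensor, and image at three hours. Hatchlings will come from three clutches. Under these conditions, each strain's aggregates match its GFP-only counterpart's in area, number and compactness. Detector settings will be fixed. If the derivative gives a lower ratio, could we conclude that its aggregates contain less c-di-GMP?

Comments: A reporter working inside live cells can change their behaviour, especially where it is expressed most. In squid, a strongly induced sensor can disperse aggregates, spoiling both size and signal measurements. That would show as a mismatch with plainly labelled cells, however, and both of your strains match theirs in the host. A reproducibly lower ratio would therefore support your conclusion. Proceed as drafted.

1. Outline aggregates in the constitutive channel.
2. Subtract background from each channel, and divide the responsive signal by the constitutive signal.
3. Compare strains across animals, and report the difference as relative c-di-GMP.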